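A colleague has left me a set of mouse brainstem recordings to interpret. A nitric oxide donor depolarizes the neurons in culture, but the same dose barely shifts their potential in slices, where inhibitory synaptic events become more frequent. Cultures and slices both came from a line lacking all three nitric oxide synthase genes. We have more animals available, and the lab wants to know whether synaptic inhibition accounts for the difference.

A response to added modulator shows only what the dose contributes beyond the tissue's existing supply. When nearby cells release nitric oxide continuously, that supply can saturate the response, and I would normally inhibit synthesis before blaming the circuit. These mice have no synthase, however. There is no such supply to remove, and an inhibitor incubation would tell me nothing useful.

I will go ahead with the ordinary synaptic test. Slices will receive either GABA-A and glycine receptor antagonists or vehicle, followed by the usual donor dose once the baseline is stable. I will measure the potential between spikes at 30 seconds and 3 minutes, subtract the value before application, and compare the groups. I will also confirm that the antagonists leave the culture response intact.

If blocking inhibition uncovers a depolarization, that supports opposing synaptic input. I need this test because a higher event rate alone does not establish a shift in baseline. If the slices still fail to respond, I will look at donor penetration and at whether culturing changed the cells.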